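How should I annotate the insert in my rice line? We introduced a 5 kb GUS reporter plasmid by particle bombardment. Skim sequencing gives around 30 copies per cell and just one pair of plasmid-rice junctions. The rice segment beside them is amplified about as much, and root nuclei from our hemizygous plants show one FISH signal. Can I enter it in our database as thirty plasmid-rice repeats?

For now, enter it as an alternating array, with additional plasmid-only arrays not excluded. Bombarded plasmids can form concatemers, and even a long one may offer just two rice junctions for skim sequencing to find. Nearby arrays can look like one FISH signal, and approximate agreement in depth does not account for every copy.

To get a defensible number, run a Southern with a plasmid probe. Include a noncutting enzyme to check for unintegrated circles, but concentrate on the single-cutter lane. A 5 kb band points to head-to-tail copies, while your plasmid-rice repeats should give the sizes your breakpoints predict. Divide the intensity of those junction bands by the whole lane's signal and multiply by 30. Unexpected bands may be rearranged copies, so do not credit them automatically to your repeat.

Cross-check the same plant by fiber-FISH, with separate plasmid and flank colors and a DNA stain. Score around a hundred plasmid-bearing fibers, whether or not they show flank. The highest alternating counts should approach your blot estimate, since broken fibers undercount. Any plasmid-only array will need separate mapping.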